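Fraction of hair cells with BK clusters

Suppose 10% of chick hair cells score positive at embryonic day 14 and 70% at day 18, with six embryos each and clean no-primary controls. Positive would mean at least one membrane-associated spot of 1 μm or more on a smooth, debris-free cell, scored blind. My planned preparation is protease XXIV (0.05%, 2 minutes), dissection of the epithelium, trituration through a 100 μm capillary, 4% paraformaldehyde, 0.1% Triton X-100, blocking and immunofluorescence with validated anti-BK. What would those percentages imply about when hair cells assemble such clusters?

Let's follow a cell through the preparation. Protease XXIV frees the epithelium, but it also attacks surface proteins while the cell is alive, so it could clip BK or loosen its anchoring. To manufacture our result, it would have to erase clusters from about six in seven positive cells at day 14 while largely sparing those at day 18. Two minutes at 0.05% is mild, much of the channel and its scaffolding is cytoplasmic, and the 70% shows that clusters and epitope can survive. Some loss is possible, but such selective loss is unlikely if we fix promptly.

Next, the capillary shears cells and pulls off nerve endings, and we score only the clean survivors. That could shift the percentages, especially if tall and short hair cells survive differently, but a sixty-point gap would need drastically different sampling. Taking the same cochlear region at both ages limits this, and excluding debris helps prevent stained fragments from counting as clusters.

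Finally, Triton extracts membrane and could rearrange unfixed proteins. Here it follows paraformaldehyde, so crosslinking should largely hold the channels in place through permeabilisation and antibody binding. We have little reason to expect micrometre-sized artefacts at just one age.

We would therefore conclude that most of the sampled hair cells acquire large, membrane-associated BK clusters between days 14 and 18, with a minority already having them at day 14. Smaller clusters or diffuse channels could be present earlier, so we are dating the appearance of spots of at least 1 μm, which need not coincide with first expression or function.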